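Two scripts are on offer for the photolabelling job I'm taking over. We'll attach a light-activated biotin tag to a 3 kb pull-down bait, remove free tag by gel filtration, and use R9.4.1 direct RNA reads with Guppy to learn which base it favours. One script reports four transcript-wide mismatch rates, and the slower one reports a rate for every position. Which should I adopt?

Leftover tag interfering with the library is the obvious fear, but gel filtration deals with that. The real difference is that the quick script merges sites before I can see which changed most. If a detector smears each disturbance across neighbours, many modest effects on an easily confused class could outweigh the effects at the true targets.

Uridine is the easily confused base on this platform. Biotin on cytidine raises the merged rate mostly at U, probably through just such spillover. Our tag is chemically different, so I can't be certain, but I could end up redesigning the bait around its uridines for nothing.

I'll take the slower script and run several independently made, untagged baits as controls. After subtracting their rate at each position, I'll count bases in the top and bottom 150 sites, 5% at either end. A candidate must be more frequent at the top than at the bottom or across the bait. I'll also include bait transcribed with one-third biotin-CTP, which should return C if the ranking works for this sequence.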